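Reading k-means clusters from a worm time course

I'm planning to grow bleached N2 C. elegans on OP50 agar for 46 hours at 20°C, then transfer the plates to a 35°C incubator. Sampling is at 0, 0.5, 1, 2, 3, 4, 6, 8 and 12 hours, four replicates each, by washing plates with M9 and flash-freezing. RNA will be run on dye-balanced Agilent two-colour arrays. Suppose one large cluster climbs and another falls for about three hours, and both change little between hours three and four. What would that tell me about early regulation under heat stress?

Your arrays measure each transcript's relative abundance in whole worms, so first consider what you would see with no heat response. At 46 hours the animals are around late L4, when moulting and reproductive transcripts change strongly within hours, and k-means would readily return rising and falling groups. For that to explain your main pattern, though, development would have to continue at nearly its normal pace. At 35°C it should largely stall once the agar warms, while the heat response is large. Development probably contributes some cluster members without dominating. Matched 20°C plates over the first four hours would identify them.

Abundance also reflects both synthesis and decay. Severe heat suppresses much ordinary transcription, so unstable messages can fall without targeted repression, and stable ones can rise after normalization. That could affect many modest changes, but it would not explain massive induction of hsp-16 and hsp-70 genes, which you should find among the risers.

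Finally, saturated spots could mimic a plateau for the brightest transcripts. They are unlikely to flatten a whole large cluster, however, and cannot explain the falling one levelling off unless it also reaches background. Raw intensities will show this.

I would read your result as a broad early heat response, with opposing sets of transcripts changing for about three hours and then slowing to a temporary plateau. That timing includes probably tens of minutes of plate warming. It would not establish a shared regulator, recovery or a regulatory switch, and your 6 to 12 hour samples will show whether a second phase follows.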